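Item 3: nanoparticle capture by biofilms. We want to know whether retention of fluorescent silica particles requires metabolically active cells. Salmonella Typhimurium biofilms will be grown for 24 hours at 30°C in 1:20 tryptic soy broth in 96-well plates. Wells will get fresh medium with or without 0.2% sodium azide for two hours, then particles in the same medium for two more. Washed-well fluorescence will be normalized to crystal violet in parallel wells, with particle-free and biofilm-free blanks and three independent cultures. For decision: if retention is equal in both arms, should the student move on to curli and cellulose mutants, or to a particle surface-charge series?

Washed-well fluorescence divided by crystal violet registers how much silica stays behind per unit of stained biomass. The blanks cover autofluorescence and binding to bare plastic, and the parallel wells account for biofilm lost during treatment. Equal values would therefore mean that azide did not change retention. To get from there to retention without metabolism, azide must actually have made these cells inactive, and nothing in the design shows that.

Azide inhibits respiratory oxidases, but Salmonella is a facultative anaerobe that can make ATP by fermentation, and its bd-type oxidases are comparatively insensitive to azide. At 0.2%, roughly 30 mM, growth may well slow or stop, but cells that have stopped growing can remain metabolically active. The azide also arrives in fresh broth, which supplies some glucose and peptides even at 1:20. Keeping it present during particle exposure rules out recovery after washout, but leaves fermentation available. Both arms could thus contain active cells, and equal retention could occur whether or not capture needs them.

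Both proposed follow-ups lean on reading that result as passive binding, one asking which matrix polymer binds and the other whether the attraction is electrostatic. Neither would reveal that the original question was still open. A killed biofilm tests it more directly. Fixation can alter binding sites, so a fall in retention would be ambiguous, but undiminished retention would be good evidence that ongoing metabolism is unnecessary.

The student should start neither series on the azide result alone. Add a formaldehyde-fixed, thoroughly rinsed arm to the same plates, and measure ATP in parallel wells for all three conditions. If retention holds where ATP is near background, proceed to the curli and cellulose mutants, since the existing matrix is then the leading explanation. If retention falls only after fixation while azide-treated cells keep their ATP, repeat with a different killing method, such as ultraviolet light, before attributing capture to activity. If no treatment depletes ATP, strengthen the inactivation before interpreting retention.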